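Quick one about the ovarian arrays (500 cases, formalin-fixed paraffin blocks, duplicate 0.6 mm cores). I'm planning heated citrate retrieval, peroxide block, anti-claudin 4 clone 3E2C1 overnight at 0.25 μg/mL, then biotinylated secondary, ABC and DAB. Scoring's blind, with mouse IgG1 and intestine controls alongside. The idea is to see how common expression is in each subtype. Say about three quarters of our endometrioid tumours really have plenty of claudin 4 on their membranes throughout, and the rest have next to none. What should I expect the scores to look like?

Let's start with a tumour that has plenty of claudin 4 and ask how we could miss it. Formalin cross-links proteins and can mask epitopes, so fixation is the obvious candidate. But heated citrate reverses much of that masking, 3E2C1 is routinely used on paraffin sections, and an overnight incubation with ABC amplification is sensitive. To move our percentage much, fixation would have to erase an abundant membrane signal in a sizeable share of blocks. We might see weaker staining in a few badly fixed cases, but widespread loss is unlikely, and crisp membranes in the intestine will confirm that retrieval and detection worked.

Now let's take a negative tumour and ask how we could call it positive. Heat retrieval can expose endogenous biotin, which ABC detects and a peroxide block doesn't touch. That gives granular cytoplasmic colour, though, and it would also appear with our IgG1 control. It would have to pass for membrane outlines to change a score, which is unlikely if we score membranes. If the control does show it, we can add an avidin/biotin block.

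Then we have the small cores. Two 0.6 mm samples can miss a patchy antigen, but we've supposed that expression runs throughout each positive tumour. Any core with enough tumour should therefore be representative, and cases with lost or tumour-free cores simply leave the denominator.

So we should expect two fairly distinct groups, with about three quarters of evaluable endometrioid tumours showing diffuse, moderate to strong membrane staining and about a quarter scoring negative or barely positive. Duplicate cores should mostly agree, with few intermediate scores. If we had, say, 80 endometrioid cases, we'd expect about 60 positives, with sampling variation of roughly ten percentage points either way.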